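Material that travels with a sample can weaken the reaction used to detect it, and borderline positives are lost first. DNA from cat faeces, for instance, often carries PCR inhibitors that conceal intestinal parasites. A solvent wash before extraction reduces the inhibition, whereas repeating the PCR on the same extract merely reproduces it.

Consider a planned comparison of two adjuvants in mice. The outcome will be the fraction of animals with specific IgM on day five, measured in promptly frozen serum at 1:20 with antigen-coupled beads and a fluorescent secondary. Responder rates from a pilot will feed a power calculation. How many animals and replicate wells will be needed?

Those rates depend on small signals from unpurified samples. Scarce IgM corresponds to the parasite DNA, and complement to the faecal inhibitors. Responders may be undercounted in both groups, distorting the calculated group size, and extra wells would only repeat the bias.

Active complement can depress bead readings two- to tenfold, and diluting does not dependably rescue weak IgM. The treatment here is heat: 56°C for 30 minutes, once, before dilution. Its benefit is not seen everywhere, so run the pilot sera both heated and unheated from 1:20 to 1:160. For each condition, set the cutoff three standard deviations above the mean of about 25 matching negatives. Calculate animal numbers from the condition that best separates weak positives, expecting heated serum at 1:20 to be a good candidate.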